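Useful output often peaks at moderate effort, because driving a process harder also encourages whatever spoils it. I've met this twice in my reading.

Bacteria are broken with ultrasound to obtain an extract that makes protein in a tube. Doubling the optimal energy leaves the extract less active, possibly because it releases interfering debris. A warm incubation and a second spin help restore it.

Actin filaments, propelled along curved paths by motors on a surface, gather into rotating rings. Collisions are necessary, yet heavy loading gives fewer rings and delays them, probably because crowding keeps the filaments in straight streams.

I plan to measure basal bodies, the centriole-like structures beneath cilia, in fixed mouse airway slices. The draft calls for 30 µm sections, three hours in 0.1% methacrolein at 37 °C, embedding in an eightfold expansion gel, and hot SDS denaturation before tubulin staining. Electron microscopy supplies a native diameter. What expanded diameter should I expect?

Before multiplying by eight, I notice that one treatment runs very long, with nothing shorter for comparison. Like sonication or filament loading, anchoring could be past its peak, though the resemblance is only one of pattern. My product is a fully expanded dense structure. If basal bodies lag behind the gel, I'll report them too small. And unlike the extract, they have no rescue step that I know of.

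In cultured cells, this methacrolein treatment works best at 7–10 minutes. Probably through overfixation, centrioles lose about 15% of their expanded diameter by 20 minutes and a third by three hours, reaching only fivefold in an eightfold gel. For tissue I can only suspect a shortfall, since penetration may take longer.

I'll anchor adjacent slices for 3, 7, 10 and 20 minutes alongside the three hours, washing promptly in PBS. For each, I'll measure about 20 end-on rings, divide by the corresponding native diameter, and choose the time whose result matches the measured gel factor.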